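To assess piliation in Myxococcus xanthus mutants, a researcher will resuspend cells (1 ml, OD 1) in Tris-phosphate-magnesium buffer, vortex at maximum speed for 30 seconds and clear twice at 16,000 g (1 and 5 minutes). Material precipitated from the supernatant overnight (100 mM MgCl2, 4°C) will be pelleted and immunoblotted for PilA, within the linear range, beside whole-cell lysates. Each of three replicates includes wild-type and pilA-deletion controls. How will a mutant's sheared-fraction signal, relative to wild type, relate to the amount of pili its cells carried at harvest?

The blot responds to any PilA that leaves the cells, stays in the supernatant at 16,000 g and then precipitates with magnesium. Long, thin type IV pili break off readily on vortexing, remain suspended during brief spins and aggregate in cold 100 mM MgCl2, so they meet all three conditions.

The main alternative source is unassembled pilin from the inner membrane, carried over in cells or fragments. The pilA deletion cannot reveal this, because it lacks both pools. However, two spins remove nearly all cells, and 30 seconds of vortexing in a magnesium-containing buffer causes little lysis. A mutant making pilin but no pili should therefore give a clear whole-cell band and little or no sheared signal. Carryover would matter mainly for a visibly fragile mutant or a very faint band, where probing for a cellular protein would settle it.

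Recovery could also differ between strains if pili retract or are sheltered in clumps before shearing. Prompt, vigorous vortexing of evenly resuspended cells limits both effects, and incomplete recovery shared by the strains cancels in the ratio. The remaining bias could affect small differences or somewhat enlarge the excess in a retraction-defective mutant, but it is unlikely to reverse a substantial difference.

The sheared-fraction signal should therefore track the amount of surface pili at harvest, as an approximate measure relative to wild type. It will be higher in hyperpiliated mutants, lower in poorly piliated ones and essentially absent when assembly fails. A low signal with normal whole-cell PilA points to reduced assembly or increased retraction, whereas a fall in both suggests reduced pilin supply. The measure is total pilus material, so it does not separate pilus number from length.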